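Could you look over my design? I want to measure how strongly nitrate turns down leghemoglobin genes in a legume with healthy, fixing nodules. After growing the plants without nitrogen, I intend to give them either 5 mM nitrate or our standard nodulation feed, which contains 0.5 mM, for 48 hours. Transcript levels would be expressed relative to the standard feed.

Keep a third set of plants on nitrogen-free solution. A feed that lets nodules form can still alter their gene expression: in Lotus raised without nitrate, 48 hours at 0.5 mM can remove around half the leghemoglobin transcripts. Your legume may differ, but if it behaves similarly, your design will understate the response.

Assign plants to 0, 0.5 and 5 mM, collect nodules at one age, and assay each gene separately against two stable reference genes. Use 0 mM as the baseline, and report your standard feed as a treatment.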